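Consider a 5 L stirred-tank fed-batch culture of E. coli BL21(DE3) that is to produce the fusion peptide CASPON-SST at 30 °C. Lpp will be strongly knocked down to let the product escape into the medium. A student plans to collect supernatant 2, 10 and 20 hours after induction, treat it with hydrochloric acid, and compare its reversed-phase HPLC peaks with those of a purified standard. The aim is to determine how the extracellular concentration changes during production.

In such cultures, this procedure often overlooks almost all the extracellular product. The likely reason is that the peptide sits inside outer membrane vesicles that withstand acid. Spiked standard still gives clear peaks, and the assay works in low-density microtiter cultures, so neither observation validates it for a reactor.

The correct starting assay is SDS-PAGE of untreated supernatant. Remove cells by centrifugation, without acidifying or filtering, and heat the supernatant in SDS sample buffer. Separate several dilutions on a 10–20% Tricine gel next to a dilution series of purified peptide. Add supernatant from an equally old knockdown culture without product induction. A strong band at the product's position in that lane means that the sample band must be identified before it is quantified.

Stain with Coomassie and measure the intact band within the linear range of the standards. Then titer in g/L equals micrograms in the band divided by microliters of original supernatant loaded.

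The student should plot the time course from the gel, adopting HPLC only when it gives matching values at all three sampling times.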